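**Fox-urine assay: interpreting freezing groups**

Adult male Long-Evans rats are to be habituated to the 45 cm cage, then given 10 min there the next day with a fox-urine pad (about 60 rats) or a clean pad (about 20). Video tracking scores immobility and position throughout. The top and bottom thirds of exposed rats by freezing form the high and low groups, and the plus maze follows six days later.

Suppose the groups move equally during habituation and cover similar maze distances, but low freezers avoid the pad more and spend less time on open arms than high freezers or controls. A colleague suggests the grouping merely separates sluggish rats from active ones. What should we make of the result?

Let's start with what the tracker sees, which is a lack of movement. Resting and freezing can look alike, so our colleague's idea is reasonable. If it were the whole story, we would expect high freezers to move less without the odour too. A trait strong enough to separate the top and bottom thirds should appear during habituation or in maze distance, and it appears in neither. Nor does greater activity explain why low freezers would cover the same distance while staying off the open arms.

We should also ask whether immobility distorts position. A rat that freezes near the pad scores as avoiding it less, so those two measures are partly linked within a 45 cm cage. That could exaggerate the avoidance difference, but it cannot carry over to a separate apparatus six days later.

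We can therefore set general sluggishness aside as unlikely. The groups most plausibly reflect different responses to threat, with low freezers avoiding actively and later showing more anxiety-like behaviour. Low freezing should not be read as low fear or resilience. Because we selected the groups by behaviour, we can say that it predicts the later outcome, without claiming that it causes it.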